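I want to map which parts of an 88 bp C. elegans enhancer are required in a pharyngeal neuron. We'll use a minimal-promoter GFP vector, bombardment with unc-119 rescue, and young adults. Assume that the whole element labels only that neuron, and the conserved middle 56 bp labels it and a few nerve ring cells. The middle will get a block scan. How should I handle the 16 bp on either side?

The thing to watch is that your smaller piece reaches the right cell with a different overall pattern. Where activation and repression are tightly packed, shortening an element can expose activity that is normally under other control. It also changes spacing and junctions, so what is needed in the fragment may differ from what is needed in the whole.

With deletions alone, you would probably decide that those 16 bp stretches merely keep the nerve ring cells off. Yet a core that drives expression by itself can give none whatever when its flanks are substituted at constant length. This is unexplained, and may or may not apply to yours, but it means that a working core cannot clear the flanks of a role in activation.

Make six constructs: left, right and double deletions, and left, right and double substitutions that stay at 88 bp. Run them beside the intact element, recording the pharyngeal neuron and other cells separately. Accept silence only after seeing it in several independent rescued lines.

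Should the two series disagree, don't assume that you accidentally built a repressor site, which is less likely if each side silences independently. Try a second replacement sequence and native truncations of intermediate length, and repeat the informative mutations from your block scan in the full 88 bp.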